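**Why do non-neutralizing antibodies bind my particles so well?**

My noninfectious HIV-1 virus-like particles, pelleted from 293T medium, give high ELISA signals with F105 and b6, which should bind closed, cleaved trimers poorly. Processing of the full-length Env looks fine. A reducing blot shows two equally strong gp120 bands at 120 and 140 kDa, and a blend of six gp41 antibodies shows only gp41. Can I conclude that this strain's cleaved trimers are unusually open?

Not yet, because about half of your Env signal may be uncleaved gp160, which often exposes those epitopes. Precursor can run at 140 kDa, and a gp41 blend can miss it while giving an excellent free gp41 band. Having six antibodies does not protect you. How widely this happens across strains is unknown, so check yours.

First, blot with 2 µg/ml 2F5, provided your Env carries its epitope in the membrane-proximal external region. Include Env-free particles and a similar amount of known gp160, which must be visible before you trust a negative. Faint but specific staining at 140 kDa, with none at 120, points to precursor.

Back that up with a complete PNGase F digest of denatured, reduced sample. Anti-gp120 products near 60 and 90 kDa indicate gp120 plus precursor, whereas glycoforms converge near 60. A GNA lectin blot favoring the upper band adds support.

If precursor is present, your ELISA cannot attribute the binding to cleaved trimers. Pellets also contain vesicles, so the reactive Env need not even be on your particles.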